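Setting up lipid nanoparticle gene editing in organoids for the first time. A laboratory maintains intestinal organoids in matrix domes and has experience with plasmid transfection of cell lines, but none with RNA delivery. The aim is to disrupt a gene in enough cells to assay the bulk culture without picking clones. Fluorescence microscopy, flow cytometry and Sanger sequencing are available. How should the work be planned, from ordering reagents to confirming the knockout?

Plan to treat dissociated organoids in suspension, because matrix impedes LNPs. Order an LNP kit, modified Cas9 and GFP mRNAs, three end-modified sgRNAs against an early shared exon, and a validated control guide. Work RNase-free.

Check delivery with GFP first. Incubate about 50,000 cells as small clusters with 0.1 to 1 µg RNA for four hours at 37°C, with 10 µM Y-27632 and 1 µg/mL ApoE. Re-embed and measure GFP and viability by flow the next day. If you have several formulations, keep the dimmer ones and choose by editing with the control guide, since the ranking may change with long Cas9 mRNA plus guide.

Then compare guides, using equal masses of Cas9 mRNA and sgRNA. Sequence after five to seven days and analyze with ICE against untreated cells, aiming for over 70% frameshifts. Confirm protein loss and resequence at the assay passage, since unedited cells can take over. If two rounds fall short, electroporate Cas9 RNP.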